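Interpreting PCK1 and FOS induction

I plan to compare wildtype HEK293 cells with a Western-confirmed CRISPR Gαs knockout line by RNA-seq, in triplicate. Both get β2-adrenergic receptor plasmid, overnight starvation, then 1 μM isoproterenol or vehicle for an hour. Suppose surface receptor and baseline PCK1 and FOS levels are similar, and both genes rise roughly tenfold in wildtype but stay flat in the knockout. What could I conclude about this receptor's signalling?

Let's start with the expected chain. The receptor activates Gαs, cAMP rises, PKA phosphorylates CREB, and CREB drives transcription. Both PCK1 and FOS have cAMP response elements, and an hour is enough to see their transcripts rise. Similar surface receptor and baseline expression mean we can't easily blame poor receptor delivery or genes already at their ceiling.

We should ask whether the knockout line has an off-target edit or clonal change that blunts transcription. Such differences are common and can shift the size of a response. Here, though, one would have to erase tenfold induction of two separate genes while sparing their baselines, in the very pathway we deliberately broke. That is much less likely than the confirmed loss of Gαs. Restoring the response by re-expressing Gαs would settle it formally, but our interpretation needn't wait for that.

So we can conclude that β2-adrenergic induction of PCK1 and FOS requires Gαs under these conditions, most likely through cAMP, PKA and CREB. Gαs-independent routes, including any through arrestins, are not sufficient to induce these genes at one hour. They could still contribute alongside Gαs, or control other genes at other times.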